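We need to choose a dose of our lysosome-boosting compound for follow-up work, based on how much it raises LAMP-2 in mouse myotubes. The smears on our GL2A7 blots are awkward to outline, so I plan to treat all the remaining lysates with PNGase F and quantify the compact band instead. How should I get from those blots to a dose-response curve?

Band intensity tracks abundance only while the antibody binds, and GL2A7 is expected to lose mouse LAMP-2 after PNGase F. You would probably get blank lanes at every dose.

Results vary between labs, so first test one spare aliquot with and without enzyme, using both GL2A7 and an antibody validated on deglycosylated LAMP-2. Use the validated antibody to quantify the 40-50 kDa product, or keep GL2A7 and measure the whole undigested smear. Either way, stay within the linear range, normalize to total protein, and plot fold change over vehicle against dose.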